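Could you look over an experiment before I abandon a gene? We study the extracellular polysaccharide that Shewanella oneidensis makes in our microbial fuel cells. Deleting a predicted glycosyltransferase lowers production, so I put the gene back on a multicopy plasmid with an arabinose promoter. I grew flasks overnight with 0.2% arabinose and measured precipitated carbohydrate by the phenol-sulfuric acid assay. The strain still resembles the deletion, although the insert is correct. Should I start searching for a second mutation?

Readings like yours can arise from either too little enzyme or too much. A multicopy plasmid may leak enough transferase to restore production without inducer, and adding arabinose can create an excess that mimics the deletion. Your induced flasks cannot separate these possibilities, so try this first.

1. Assemble the wild type and the deletion, each with empty vector and with your construct.
2. Raise starters without arabinose. Keep glucose out of the assay medium, since it can repress the basal expression you want to test.
3. Divide all four strains between zero and 0.2% arabinose, with replicates. If possible, include 0.0002%, 0.002% and 0.02%. These are only starting points, and low doses may induce cells unevenly.
4. Follow growth, harvest at matching growth phases, and divide carbohydrate by cell density. Induced cells may lag for hours, which that division alone cannot correct.
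5. For each dose, calculate percent rescue as 100 × (C − M)/(W − M). C is the deletion with your construct, M is the deletion with empty vector, and W is the wild type with empty vector, all at that dose.

Two comparisons matter most. Begin with zero arabinose, where reproducible rescue establishes complementation even if induction erases it. Then compare the two wild-type strains. If inducing your construct reduces polysaccharide or slows growth, failed rescue at that dose cannot count against the gene.

Adopt the lowest dose giving nearly wild-type output and normal growth. Go higher if rescue is partial and the wild type remains unharmed. Should every dose fail, try one copy under the native promoter before abandoning the gene. Check another affected phenotype too, allowing that it may need a different dose.

This advice rests on one gene in another bacterium, and the mechanism is unknown. Yours may require induction, particularly if it is normally highly expressed or your vector leaks little.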